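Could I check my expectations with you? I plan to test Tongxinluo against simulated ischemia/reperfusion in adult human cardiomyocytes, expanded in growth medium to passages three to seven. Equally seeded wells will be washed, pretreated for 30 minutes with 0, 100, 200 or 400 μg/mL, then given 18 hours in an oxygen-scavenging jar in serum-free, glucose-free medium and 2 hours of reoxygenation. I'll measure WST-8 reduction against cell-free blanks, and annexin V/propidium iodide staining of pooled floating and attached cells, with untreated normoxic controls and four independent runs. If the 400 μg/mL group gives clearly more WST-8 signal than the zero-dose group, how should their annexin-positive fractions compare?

The obvious reading is that more WST-8 signal means more surviving cells, so the 400 μg/mL group should have the smaller annexin-positive fraction.

What could undo that? These cells do divide in growth medium, so I wonder whether Tongxinluo could simply add new cells, raising the signal and diluting the dead ones without saving any. That would need substantial division between treatment and readout. But the whole window is only about 20.5 hours, and 18 of those are spent without serum or glucose and with almost no oxygen. Cells in that state struggle to maintain ATP, let alone copy their DNA and divide. Thirty minutes beforehand and two hours afterwards are far too short to make up a clear difference. The wells also start with equal numbers, and pooling floating with attached cells keeps the detached dead ones in your count.

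So the obvious reading holds. I'd expect a lower annexin-positive fraction at 400 μg/mL than at zero dose, shifted towards the normoxic controls and reflecting less cell death.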